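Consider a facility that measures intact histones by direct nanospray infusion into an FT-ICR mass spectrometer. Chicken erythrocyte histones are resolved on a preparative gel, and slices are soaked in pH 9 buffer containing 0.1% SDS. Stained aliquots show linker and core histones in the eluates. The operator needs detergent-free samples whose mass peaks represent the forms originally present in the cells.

Any spectrum records only what survives cleanup, including whatever cleanup attaches. In basic SDS eluates, routine acetone precipitation can lose H1 and add +98 Da satellites, probably because base condenses acetone into reactive products. Chilling or hurrying leaves that base present, so acid must come first. Add one-third volume of 100% (w/v) trichloroacetic acid, giving about 25%, hold on ice for 30 minutes, and centrifuge. This retains H1 in a redissolvable pellet. Wash that acidic pellet briefly with cold acetone and dry completely. Evidence is limited, so compare processed and untreated standards on your instrument.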